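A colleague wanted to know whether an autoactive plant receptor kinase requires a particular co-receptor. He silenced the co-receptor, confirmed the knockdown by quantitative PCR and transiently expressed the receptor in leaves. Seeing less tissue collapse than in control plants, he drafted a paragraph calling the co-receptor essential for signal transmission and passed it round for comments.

The draft overlooks a second explanation, which is that the silenced leaves contained too little receptor. It is tempting to dismiss this because kinase-dead receptors often build up. Taking away a binding partner can have the opposite effect, however, as BAK1/SERK3 knockdown has on SOBIR1. How widely that applies is uncertain.

He should harvest before collapse and compare receptor immunoprecipitated from equal protein inputs. Any clear decline leaves his phenotype confounded.

In that event, the revision needs unsilenced plants expressing the receptor alongside a neutral construct, the normal co-receptor or a dominant-negative form. The latter disrupts function while leaving partner protein present. He must confirm similar receptor levels, changing the inoculum if necessary.

He should then score collapse and stain the isolated receptor for phosphate with Pro-Q Diamond and for protein with Sypro Ruby. The quantity to report is phosphate signal over protein signal, as a percentage of the neutral control, with kinase-dead receptor showing background. If both readouts fall relative to the normal co-receptor, he can argue for a role in signalling.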